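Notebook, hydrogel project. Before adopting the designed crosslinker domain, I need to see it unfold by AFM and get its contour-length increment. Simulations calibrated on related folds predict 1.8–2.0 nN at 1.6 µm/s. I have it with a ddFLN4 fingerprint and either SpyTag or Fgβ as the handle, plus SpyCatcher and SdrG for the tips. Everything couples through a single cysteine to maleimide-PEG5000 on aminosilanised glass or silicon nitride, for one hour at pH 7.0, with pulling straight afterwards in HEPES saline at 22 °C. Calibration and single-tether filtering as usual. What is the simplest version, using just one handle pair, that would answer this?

The handle has to outlast a domain that may hold until 2 nN, which makes the covalent SpyTag pair tempting. But each successful pull would then end by breaking a bond somewhere in the tether, leaving that SpyCatcher permanently occupied or torn off. The tip would run out of working molecules quickly. SdrG releases Fgβ and binds again, so one tip can sample fresh molecules for thousands of approaches.

Is that noncovalent complex strong enough? Pulled in its native geometry, it typically ruptures a little above 2 nN at this sort of speed. Its distribution will overlap my predicted unfolding range, so some tethers will detach with the domain still folded. That would bias a measurement of mean unfolding force, but I only need to see unfolding and measure the released length, which does not depend on catching the strongest molecules. Even a modest fraction of complete traces will do.

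The anchoring chemistry also carries the full load. Thiol-maleimide adducts can exchange over time, and siloxane attachments can fail under tension, but there is no competing thiol in HEPES saline, the surfaces are fresh, and each pull spends only milliseconds near peak force. This is the ordinary attachment for SdrG measurements in that range. Occasional anchor failures should cost some traces without justifying another coupling scheme or an extra treatment.

Assigning the step should be straightforward. The ddFLN4 unfolds at far lower force with its recognisable two-step pattern, so a later high-force drop followed by reloading of the same tether points to my domain. PEG changes conformation under tension, but that transition is largely over well below the forces on either side of this event, and the usual high-force elasticity fit will serve.

I'll use Fgβ and SdrG alone, with SdrG anchored through its C-terminal end on the tip and Fgβ at the free N terminus of the surface construct, pulling at 1.6 µm/s with the coupling unchanged. I'm reasonably confident that will give me the increment.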